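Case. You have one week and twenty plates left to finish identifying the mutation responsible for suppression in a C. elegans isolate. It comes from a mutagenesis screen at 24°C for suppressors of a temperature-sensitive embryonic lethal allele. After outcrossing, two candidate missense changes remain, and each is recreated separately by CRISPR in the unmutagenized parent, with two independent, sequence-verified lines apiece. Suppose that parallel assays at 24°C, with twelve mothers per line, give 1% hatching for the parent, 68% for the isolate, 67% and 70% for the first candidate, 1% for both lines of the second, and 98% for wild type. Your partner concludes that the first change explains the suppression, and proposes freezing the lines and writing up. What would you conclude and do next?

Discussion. The question is whether anything besides the first missense change could raise hatching from 1% to about 68% in the recreated lines.

A linked mutation left over from mutagenesis could explain the original isolate, but cannot have travelled into edits made in the unmutagenized parent. CRISPR could introduce an unintended suppressor, yet two independent lines give 67% and 70%, both matching an isolate that never encountered the guide. An off-target event would have to occur twice and happen to reproduce the original strength of suppression. The second candidate's lines remain at 1%, which also argues against an effect of injection or handling.

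A slightly cool incubator could rescue a temperature-sensitive allele, but the assays ran in parallel and the parent stayed at 1%. Loss of the lethal allele or contamination with wild type is similarly unconvincing. Either would need to affect both lines, and complete loss should give hatching near 98%, while mixtures would be unlikely to land twice on the isolate's value. Variation among mothers cannot plausibly produce so large a gap with twelve per line.

The second change might still contribute in combination with the first. However, the first alone reproduces the isolate's hatching, leaving no detectable shortfall for a double mutant to explain. The gap between 68% and 98% only shows that suppression is partial. Whether the change acts through loss or gain of function, or suppresses other alleles, concerns mechanism and is not needed to identify it.

None of these alternatives survives the existing comparisons, and the partner's conclusion can be accepted with high confidence. The first change is sufficient to account for the isolate's suppression of embryonic lethality at 24°C, while the second shows no suppression on its own. No further experiment is needed. Use the plates required to grow and freeze the lines, and spend the rest of the week writing up.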